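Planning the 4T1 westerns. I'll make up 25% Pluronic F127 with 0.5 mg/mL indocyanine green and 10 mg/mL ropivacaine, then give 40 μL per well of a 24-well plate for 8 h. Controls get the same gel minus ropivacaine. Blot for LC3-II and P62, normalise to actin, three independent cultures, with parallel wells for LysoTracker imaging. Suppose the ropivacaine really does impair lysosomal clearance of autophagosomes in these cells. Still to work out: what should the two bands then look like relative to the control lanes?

I'll start with whether the drug reaches the cells. Each well receives 400 µg of ropivacaine, which in an assumed 0.5–1 mL of medium is roughly 1.3–3 mM. The F127 dilutes to about 1–2%, far below its gelling concentration, so the gel should erode and release much of its load within eight hours. Some ropivacaine may stay in micelles or precipitate at medium pH, but substantial exposure should remain, and this weak base can concentrate in acidic compartments. The polymer and dye are also in my controls.

Next I follow the proteins. LC3-I is lipidated to LC3-II on autophagosomes, and P62 is enclosed with the cargo. Normally lysosomes destroy both P62 and the inner-membrane LC3-II. If clearance fails while production continues, both accumulate, and eight hours is generally long enough to see that.

Could I lose the accumulated material before it reaches the blot? Detached cells would leave with the wash, but that would erase the difference only if the affected cells were largely the ones lost. Aggregated P62 can also stay in the pellet after mild lysis, although this would have to remove nearly all the excess to flatten the response. Neither is my likeliest outcome, and collecting floating cells and lysing in SDS buffer covers both. A 0.2 µm PVDF membrane will retain the small LC3 bands, and unsaturated actin bands will correct for loading.

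I therefore expect both bands to be stronger than in the control lanes after normalisation: LC3-II at about 14–16 kDa, running below LC3-I, and P62 at about 62 kDa. Increased autophagy with intact clearance would more typically raise LC3-II while lowering P62. LysoTracker should dim if the defect is loss of acidity, but need not if fusion is blocked. To demonstrate the block independently, I'd add saturating bafilomycin A1 to both conditions, expecting a smaller further LC3-II rise with ropivacaine.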